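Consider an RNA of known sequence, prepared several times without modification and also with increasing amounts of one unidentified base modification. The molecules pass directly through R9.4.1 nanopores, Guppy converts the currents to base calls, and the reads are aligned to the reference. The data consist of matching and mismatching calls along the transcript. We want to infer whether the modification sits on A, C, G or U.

Define the error at position i as e(i) = mismatches / (matches + mismatches). It comprises a background b(i) and a change d(i) caused by modification.

The pore senses about five nucleotides at once, so d(i) can reflect modified neighbors too. U calls are the most fragile, which plausibly explains why modified C can add errors mainly at U, although that mechanism is untested.

Pooling by base and subtracting background yields an average of d. Many modest increases at U can dominate such averages even when the largest individual increases lie at C. We should therefore examine the extremes.

Estimate b(i) by averaging independent unmodified preparations, whose variability sets depth and noise requirements. Rank positions by d(i) = e(i) − b(i). For each base, find its share of the upper 5%, the lower 5% and all positions. Choose the base whose first share clearly exceeds the other two. Real enrichment should persist at other cutoffs and be absent between controls.

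This suggests only the parent base and is unreliable for 2′-O-methylation. Its generality is uncertain, so verify it with known standards.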